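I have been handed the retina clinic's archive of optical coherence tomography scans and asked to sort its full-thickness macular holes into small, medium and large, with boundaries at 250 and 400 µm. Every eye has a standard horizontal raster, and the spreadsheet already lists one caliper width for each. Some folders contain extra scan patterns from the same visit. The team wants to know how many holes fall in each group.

Before sorting, I should ask what those widths represent. I need the minimum linear diameter, which is the narrowest gap within the hole's widest meridian. Holes are often oval, and roughly three times in four that meridian lies away from horizontal. Sorting the spreadsheet as it stands would therefore overfill the smaller groups. Remeasuring the same slices would not help.

I will search the extra scans for well-centered radial sets. In those, I can choose the widest meridian in the 1:1 µm display and measure its waist parallel to the pigment epithelium, avoiding any operculum. These values need no adjustment.

Elsewhere I have approximate lower bounds. Unless a hole is demonstrably round, I will add 45 to 50 µm as a rough guide, so readings within about 40 µm below either boundary probably belong above it. Individual eyes vary widely, so my table will show raw width, scan mode and probable group.

That allowance rests on narrow evidence. I will check it by averaging radial minus horizontal widths wherever we have both, and see whether it changes with size.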